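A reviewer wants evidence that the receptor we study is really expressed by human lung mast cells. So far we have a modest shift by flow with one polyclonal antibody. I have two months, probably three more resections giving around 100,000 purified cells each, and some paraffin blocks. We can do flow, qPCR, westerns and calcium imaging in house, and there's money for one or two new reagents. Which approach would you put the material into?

I'd put the fresh cells into qPCR and use the blocks for RNAscope with a tryptase co-stain. Both are independent of your polyclonal, and the sections answer the objection that the transcript came from contaminating cells.

1. Order the probe and detection kit now, or price a core service. Test your newest blocks with positive and negative control probes, then stain three donors. Include an unstained section, because lung autofluoresces badly.
2. Lyse about 50,000 cells per resection, ideally sorted to over 98% purity. Use a micro-scale RNA kit, intron-spanning primers, no-RT controls and markers for likely contaminants. Mast cell heparin inhibits RT-PCR, so check a dilution series and use heparinase if needed.
3. Use the remainder for flow with a knockout-validated monoclonal against a different epitope, with Fc block and an isotype matched for fluorochrome and concentration. Mast cells can bind antibodies nonspecifically despite Fc block, so judge any shift against that isotype. Optimise everything on positive and negative cell lines first.

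If the receptor mobilises calcium and has a selective agonist and antagonist, use those remaining cells for calcium imaging instead. A blockable response shows functional protein and needs only a few thousand cells per coverslip.

If RNA in the blocks is degraded, fall back on tryptase double staining with a paraffin-validated antibody. I'd skip westerns, which could consume a whole preparation for one ambiguous band. Meanwhile, check the Human Lung Cell Atlas for free supporting evidence, though absence there could be dropout.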